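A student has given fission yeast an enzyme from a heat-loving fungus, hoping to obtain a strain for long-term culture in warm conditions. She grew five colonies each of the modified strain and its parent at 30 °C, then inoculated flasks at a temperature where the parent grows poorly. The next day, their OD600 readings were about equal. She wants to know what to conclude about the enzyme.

These cells left 30 °C only yesterday.

**Why does that matter?** A heat benefit can stay hidden for a day or two, possibly because both strains still use enzymes and lipids made before warming. That explanation is untested.

**What should she do?** She should keep all ten lineages hot, recording OD600 and restarting each at 0.1 in fresh medium every 24 hours for about seven passages.

**Which readings answer her question?** She should compare 24-hour densities once both strains have stopped drifting between passages, extending the series if necessary.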